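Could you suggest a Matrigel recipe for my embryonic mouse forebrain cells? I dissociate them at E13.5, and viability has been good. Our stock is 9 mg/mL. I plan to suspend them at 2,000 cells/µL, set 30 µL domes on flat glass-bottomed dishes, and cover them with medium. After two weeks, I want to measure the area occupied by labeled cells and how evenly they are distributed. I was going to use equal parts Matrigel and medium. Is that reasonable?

Yes, equal parts is a sensible start. It gives 4.5 mg/mL, which clears the usual guidance of at least 3-4 mg/mL for a firm gel.

Rich mixes can cause trouble when fetal cells are packed at about 500,000 per microliter into a small cortical cavity. There, 1 part Matrigel to 4 parts medium can set adequately, while more Matrigel tends to give inconsistent grafts with gaps against the host. Even that advice rests on limited evidence, varies among labs, and needs a local pilot. Your domes stand on flat glass with few cells in them. They have no host border to meet, and the matrix must hold its own shape, so follow ordinary practice.

1. Thaw the Matrigel on ice in the refrigerator overnight, chill your tips and tubes, and note the lot and protein concentration.
2. Prepare the cells at 4,000 per microliter in cold medium, which is twice the final density.
3. Gently combine equal volumes of suspension and Matrigel without making bubbles. Using 100 µL of each makes six domes with a little to spare.
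4. Pipette 30 µL onto each dry, prewarmed dish, remixing between domes so that they receive similar cell numbers.
5. Leave the dishes in a humidified incubator at 37 °C for about 30 minutes, until the gel has set.
6. Run warm medium slowly down the side of each dish until the dome is covered. Replace half of it every two or three days.
7. At two weeks, collect image stacks with identical settings, and measure labeled area and cell distribution at several heights.

Make a few practice domes first and confirm that they survive a medium change. If they slump or the cells sink before gelling, check that the dishes were warm, and then raise the Matrigel fraction.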